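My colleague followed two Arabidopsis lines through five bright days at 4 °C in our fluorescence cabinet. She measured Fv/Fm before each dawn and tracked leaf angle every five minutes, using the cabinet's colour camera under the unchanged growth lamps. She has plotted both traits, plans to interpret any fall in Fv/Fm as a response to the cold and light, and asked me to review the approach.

Frequent imaging is a concern when it subjects chilled, brightly lit plants to saturating pulses more often than hourly, or interrupts their day with long dark periods. Either can add stress that gets blamed on the cold. Her five-minute images, however, are ordinary photographs that involve no change in illumination. The only pulse comes once a day, before dawn. She can keep her schedule, calculate Fv/Fm = (Fm − Fo)/Fm, and compare the lines over time with plants as replicates. A decline can be read as a treatment response, as she proposes.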